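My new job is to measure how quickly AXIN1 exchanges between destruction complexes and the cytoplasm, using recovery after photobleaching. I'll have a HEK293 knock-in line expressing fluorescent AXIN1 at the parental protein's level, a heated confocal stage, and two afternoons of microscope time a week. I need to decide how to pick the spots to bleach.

Excess tagged protein would be most people's concern, but this line matches parental expression. What remains is that I'll be choosing conspicuous structures in a cell transformed with viral DNA. When a viral product corrals host proteins, the easiest object to measure may be one it built, with kinetics of its own.

In these cells adenoviral E1B-55k can enclose AXIN1, APC, DVL2 and tankyrase in a perinuclear aggregate, generally one of 1–4 µm. That would be a tempting target, and I could publish its recovery time as that of the native complex. I can't predict whether it would be faster or slower.

Since other groups don't consistently see these bodies, my first afternoon goes to co-staining E1B-55k and counting them. For bleaching, I'll use gridded dishes, sample spots of various sizes, then fix immediately and stain the same cells. Each spot gets classified by overlap with a filled, three-dimensional E1B-55k mask, whatever its size or position, and the two classes get separate fits. I'll then repeat after knockdown with two siRNAs. Sorting curves cannot restore sequestered AXIN1 to the cytoplasm, so I'll also confirm the rate in an unrelated line lacking E1B-55k.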